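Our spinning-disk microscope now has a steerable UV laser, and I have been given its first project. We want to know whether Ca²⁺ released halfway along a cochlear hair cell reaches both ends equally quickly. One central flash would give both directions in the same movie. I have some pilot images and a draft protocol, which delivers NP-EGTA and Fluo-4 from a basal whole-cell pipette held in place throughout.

A shared flash looks like a perfect internal control, but only one of the two paths ends at a pipette. That pipette continually delivers unphotolyzed cage, which binds Ca²⁺ and probably drains the approaching signal. I could record a convincing lag on that side in a symmetric cell, however fast the camera runs.

I will drop the electrode and use membrane-permeant esters. The explants get NP-EGTA AM and Fluo-4 AM, each at 20 µM, in DMEM with 250 µM sulfinpyrazone for 40 minutes at 37°C. After three L-15 rinses, they go straight onto the stage at room temperature.

I will try a 5 µm spot for 5 ms, extending the exposure just enough to detect both ends. For each side, I will express fluorescence as fractional change from baseline and fit distance against half-rise time to get a speed. I lose knowledge of the internal concentrations, which is a price worth paying. Checking that both sides have similar response sizes will help keep the comparison fair.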